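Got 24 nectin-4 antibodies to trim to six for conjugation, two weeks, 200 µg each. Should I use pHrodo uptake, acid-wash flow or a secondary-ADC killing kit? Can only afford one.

I'd buy pHrodo. It only shows arrival in acidic compartments, but selecting on killing can discard good antibodies. A moderate-affinity binder can look no better than isotype in culture yet work best in solid tumors, where tight binders tend to be trapped near vessels and cleared faster.

Choose an anti-Fc Fab reagent that matches your antibodies' species. Monovalent Fab avoids the crosslinking that can flatter a poor internalizer. Use a nectin-4-positive line such as MDA-MB-468 or T-47D, plus a negative line confirmed by flow. Titrate from about 300 nM to catch weaker binders and read overnight, allowing roughly 25 µg per antibody. Include secondary alone, isotype plus secondary, and enfortumab as a benchmark if you can get it. Calculate how much secondary you need before ordering, since it will run out first. In week two, repeat twelve, preferably adding a line with lower expression.

Drop anything with uptake above isotype in the negative line. Pick six specific internalizers spanning affinities and epitopes or sequences, breaking ties on monomer content and expression yield. Moderate affinity may not win for nectin-4, so recheck binding after conjugation and choose using reduced-dose xenografts followed for six to seven weeks.

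The killing kit is the fallback, and also tests payload release, ideally with your intended linker and payload. Seed about 2,000 to 4,000 payload-sensitive cells per well in 96-well plates. The next day, add eight fourfold antibody dilutions from 10 nM in duplicate (under 10 µg each), with secondary fixed around 20 to 30 nM if the kit instructions and your cells allow. Read viability after four to five days. Consider maximum killing as well as IC50, treat twofold to threefold differences as ties, and keep a couple of specific binders that kill weakly. If killing weakens at the top concentration, excess antibody without secondary is probably competing for antigen, so don't reject a clone for that.

Acid-wash flow suits uptake kinetics on a few finalists, but is laborious for 24, and stripping efficiency varies between antibodies.

Start expanding the cells today so they are ready when the reagent arrives.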